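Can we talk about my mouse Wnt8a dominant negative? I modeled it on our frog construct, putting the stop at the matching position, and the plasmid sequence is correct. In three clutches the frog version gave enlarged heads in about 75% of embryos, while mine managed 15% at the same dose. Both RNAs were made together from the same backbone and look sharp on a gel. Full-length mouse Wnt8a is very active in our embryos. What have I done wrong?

Probably nothing. The likeliest problem is the stop position, which doesn't always transfer between orthologs. A matching stop doesn't guarantee matching folding, stability or secretion, even when the full-length protein works.

I'd build a few neighboring stops without added residues, including one about 12 residues earlier, even if that removes the conserved cysteine. Shortening can help or hurt, so Wnt8a needs its own comparison.

Meanwhile, inject two, four and eight times the dose, alongside the frog version and a matched control RNA. If more RNA works without toxicity, use that dose. Also test which constructs block secondary axes induced by a minimal ventral dose of full-length mouse Wnt8a, a cleaner readout than head size.

Blot mouse and frog versions identically tagged after the signal peptide, and choose one that accumulates and inhibits well. If all stay weak, less protein suggests poor translation or stability, so check the Kozak context. Equal amounts suggest poor secretion or inhibition, so try the frog signal peptide. If you only need Wnt8 blocked, use the frog construct.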